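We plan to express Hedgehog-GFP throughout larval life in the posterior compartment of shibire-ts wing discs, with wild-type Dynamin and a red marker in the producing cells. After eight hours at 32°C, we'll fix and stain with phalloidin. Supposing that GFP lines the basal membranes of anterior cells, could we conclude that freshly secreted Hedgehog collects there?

Most people would ask whether the block disables the source, but your wild-type Dynamin covers that. My concern is that production starts days before the trap closes. A picture taken afterwards pools recent arrivals with whatever was already present, and an old stock can shift or swamp the new. Your discs will enter the block with a complete gradient, so you could credit fresh Hedgehog with a pattern that probably reflects redistributed older protein or a larger total dose.

So no, you couldn't. Where Hedgehog appears under this block depends on its expression history. Constitutive expression gives basal membrane accumulation, whereas protein induced with the block forms apically biased puncta without that buildup. Add Gal80ts, rear at 18°C, and shift to 32°C so that expression and the block begin together. Keep your present genotype as a control, alongside uninduced and unblocked discs. Then collect full-depth stacks at about 0.5 µm spacing, including the lumen, and locate the new protein in XZ views.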